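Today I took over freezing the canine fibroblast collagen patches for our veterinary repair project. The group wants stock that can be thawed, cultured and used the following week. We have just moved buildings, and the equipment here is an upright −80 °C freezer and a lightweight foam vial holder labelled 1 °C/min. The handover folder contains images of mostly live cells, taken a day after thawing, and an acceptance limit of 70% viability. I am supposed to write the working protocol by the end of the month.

Signing off from those images could approve patches that stop growing, secrete little and lose cells by the time anyone uses them. Freezing injury can take days to appear. The label doesn't settle it either, since holders sold for the same rate can differ by around a factor of three in cooling time. My first job is to measure ours.

1. I'll put a logging probe rated for −80 °C into a dummy vial with our working volume of freezing medium, load the other slots as planned and seal the lid around the wire.

2. I'll run the entire procedure, including refrigerated equilibration, recording every two minutes until the temperature settles. About four runs should show how repeatable it is.

3. I'll plot each run and divide temperature drop by elapsed time between −10 and −40 °C. That stretch should last roughly 30 minutes. Averaging the whole run would mix in the slow final approach to freezer temperature.

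4. I want a gradual, consistent decline, and arrival at −80 °C inside an hour would worry me. If it cools too quickly, I'll add insulation or thermal mass, or replace the holder, and log it again.

5. I'll specify the load, starting temperature and freezer position in the protocol. The slowest run will determine the minimum wait before transfer to liquid nitrogen.

6. I'll freeze pilot patches, thaw them and allow a day of recovery in culture. At 24 and 96 hours after thawing, I'll measure dead fraction, cell number, spreading and VEGF against unfrozen patches from the same batch.

7. I'll record patch dimensions and multiply cell density by volume. Collagen contracts, which can raise density without any division.

I'm looking for steady viability, resumed growth and accumulating VEGF, even if secretion stays below the controls. The evidence tying delayed damage specifically to container cooling rate is limited, and it establishes no ideal total cooling time. Our own curves and pilot will have to show whether this holder suits dog cells.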